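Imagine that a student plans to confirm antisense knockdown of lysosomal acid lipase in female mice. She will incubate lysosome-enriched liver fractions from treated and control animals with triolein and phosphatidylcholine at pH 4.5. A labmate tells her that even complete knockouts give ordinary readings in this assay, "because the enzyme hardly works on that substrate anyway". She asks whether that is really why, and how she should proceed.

That explanation is possible, but unproven. Complete knockouts do look almost normal with phosphatidylcholine alone, yet the enzyme is far from idle there: its inhibitor Lalistat 2 removes about three quarters of wild-type hydrolysis. Extra activity from another lipase in knockouts might instead make up the difference.

Whatever the cause, a knockdown could be concealed too. She should include negatively charged phosphatidylinositol, which favours lysosomal acid lipase, and compare treated and control fractions on 300 µM triolein emulsified with 45 µM phosphatidylcholine/phosphatidylinositol at a 3:1 molar ratio.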